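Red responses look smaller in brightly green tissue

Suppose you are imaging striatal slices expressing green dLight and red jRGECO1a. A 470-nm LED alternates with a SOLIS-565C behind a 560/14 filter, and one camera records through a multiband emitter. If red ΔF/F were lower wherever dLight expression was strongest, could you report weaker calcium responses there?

Check the optics first. This LED's 425-nm side peak can penetrate the bandpass and might add dLight fluorescence to the red baseline, although a meaningful contribution is unproven.

Insert a 450-nm excitation longpass. Image dLight-only and unlabeled slices under both LEDs at recording settings, with and without it. Subtract the blank and scale the 565-nm remainder to your experimental dLight brightness.

If that is negligible without the longpass, keep your red measurements. If it is appreciable and falls only by normal transmission loss, investigate direct excitation or blank mismatch. If it falls further, violet is leaking, so record again with the longpass installed.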